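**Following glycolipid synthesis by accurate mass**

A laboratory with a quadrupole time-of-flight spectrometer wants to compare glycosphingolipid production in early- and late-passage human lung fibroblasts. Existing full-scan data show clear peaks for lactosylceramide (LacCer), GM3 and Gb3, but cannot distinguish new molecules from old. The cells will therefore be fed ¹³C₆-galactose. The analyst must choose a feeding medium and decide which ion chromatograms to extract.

The medium matters most, because no analyzer can detect lipid that the cells never made. Supply 2.5 mM tracer in regular DMEM growth medium with 25 mM glucose, without starvation, and sample several times between 7 and 38 hours.

Tracer dilution predicts that withholding glucose should help. Yet low-glucose and glucose-free media both reportedly give much weaker labeling, probably because fibroblasts need glucose for energy and lipid building blocks. The evidence is qualitative and the explanation untested. To check, hold the tracer constant for 24 hours at 0, 5 and 25 mM glucose, then compare labeled fraction and labeled amount per milligram of protein.

Extract singly charged ions at unlabeled m/z + 6.02 × n, where n counts labeled hexoses. A GM3 ion at 1151.71 thus requires traces at 1157.73 and 1163.75. Expect the heavier form, M+12, to hold over two-thirds of labeled GM3 and LacCer, since epimerization also carries label into UDP-glucose. Sum both forms, adding M+18 for Gb3. Unless precursor enrichment is measured, these totals describe relative incorporation.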